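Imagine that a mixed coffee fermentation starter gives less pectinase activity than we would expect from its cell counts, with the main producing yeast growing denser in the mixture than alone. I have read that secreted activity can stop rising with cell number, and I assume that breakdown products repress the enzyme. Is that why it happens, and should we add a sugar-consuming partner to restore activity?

The customary expectation multiplies monoculture activity per cell by the mixed count, which assumes a proportionality that may not hold. A monoculture with activity A at density m gives a prediction of A × c/m at mixed density c. If activity has already plateaued, the yeast still supplies A, leaving an apparent deficit of A(c/m − 1) without any suppression by partners.

Such plateaus are usual for amylase in Bacillus and Paenibacillus consortia, where adding monoculture rates predicts much better. The reason is less secure than the pattern. Breakdown products could be repressing expression, but final counts might also misrepresent the biomass that produced the enzyme. Even finding a pectinase plateau would not tell you which applied.

Grow your yeast alone in triplicate to m, c and a density between them, with the same substrate and harvest time. If activity per cell holds steady, keep the scaled expectation. If it does not, add the unweighted monoculture activities and test that total against a few starter mixtures. Postpone the extra partner until you know whether a shortfall remains.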